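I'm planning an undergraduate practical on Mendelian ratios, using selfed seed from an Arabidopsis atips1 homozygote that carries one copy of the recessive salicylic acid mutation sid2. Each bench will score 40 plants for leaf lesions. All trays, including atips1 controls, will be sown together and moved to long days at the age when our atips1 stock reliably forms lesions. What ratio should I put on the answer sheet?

Plants induced too late form fewer lesions, which is the usual fear with this mutant, but your proven timing takes care of that.

The weaker link is predicting a ratio from a dominance label acquired in a different setting. An allele is recessive only with respect to a given trait in a given background. Where an outcome depends on some signal exceeding a critical level, one working copy may fall just short, and heterozygotes then resemble the homozygous mutant.

You couldn't tell from the label which way your plants will go, but in atips1 a single defective SID2 copy is known to prevent lesions, probably by lowering salicylic acid slightly. An answer sheet promising 30 lesioned plants per bench would be about threefold too high, and students with correct counts would think they had failed.

Write three clean to one lesioned, or about 30 and 10 per bench, and explain that sid2 acts here as a dominant suppressor. The evidence is limited to one allele combination, so check yours before term by inducing some known heterozygotes beside atips1 controls in the teaching chamber. The heterozygotes should stay clean. In class, have students test their counts against both 3:1 and 1:3, and make sure that they don't label every clean plant a double mutant. Only a third will be, and it takes genotyping to say which.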